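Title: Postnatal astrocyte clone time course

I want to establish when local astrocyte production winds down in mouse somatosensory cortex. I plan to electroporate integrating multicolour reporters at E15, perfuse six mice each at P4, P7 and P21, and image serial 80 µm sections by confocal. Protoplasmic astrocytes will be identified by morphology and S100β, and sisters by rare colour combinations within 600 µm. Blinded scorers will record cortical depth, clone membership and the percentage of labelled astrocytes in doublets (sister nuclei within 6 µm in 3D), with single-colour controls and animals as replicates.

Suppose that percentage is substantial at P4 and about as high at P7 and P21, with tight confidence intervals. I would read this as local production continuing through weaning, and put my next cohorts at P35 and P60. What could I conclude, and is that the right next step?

Let's start with what sets the number of doublets in a section: how quickly pairs are made, multiplied by how long they stay together. We want the first quantity, but fixed tissue gives us only the product.

Suppose, as a rough illustration, that 20% of labelled astrocytes sit in doublets. If sisters separate within a day, we need about ten divisions per hundred cells daily, which would roughly quadruple the population between P7 and P21. If some sisters instead stay together for months, we could see a similar percentage with no divisions after the first week. Nothing in the design measures that separation time. Nuclei within 6 µm are essentially touching, and two such cells can extend their territories in opposite directions without moving their somata. Cortical growth spreads clones apart, but need not separate adhering cell bodies.

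Could we be counting unrelated neighbours? Colour coincidences matter across 600 µm, but a rare match within 6 µm should be uncommon. Sectioning will split some pairs, although with 80 µm slices that costs only a few percent, similarly at each age. Reporter dilution is also a small concern because the constructs integrate. None of these is likely to explain the plateau, whereas persistent pairs could produce it, tight confidence intervals included. They could equally keep it flat at P35 and P60, leaving us with the same ambiguity.

We could therefore conclude that closely apposed sisters are about equally common at all three ages, but I am fairly confident that reading this as continued production risks dating its end too late. I would make one change and spend the next cohorts on EdU labelling around P4, P7, P14 and P21, collecting some mice shortly after each pulse and the rest at P21. Prompt uptake in reporter-labelled astrocytes shows when they still cycle, while P21 doublets carrying early EdU without later uptake in parallel cohorts would indicate old pairs. Older ages become worthwhile only if P21 uptake remains appreciable.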